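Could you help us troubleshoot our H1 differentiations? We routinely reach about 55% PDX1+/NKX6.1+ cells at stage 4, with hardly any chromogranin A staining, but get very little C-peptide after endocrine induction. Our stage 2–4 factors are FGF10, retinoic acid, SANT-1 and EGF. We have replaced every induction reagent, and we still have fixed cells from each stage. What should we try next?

Results like yours can arise when endoderm is patterned without a BMP inhibitor. Cells turn on PDX1 and NKX6.1 while also expressing intestinal genes, so they pass your stain yet make few beta-like cells. Sparse chromogranin A offers no comfort, because productive cultures can contain more premature endocrine cells than unproductive ones.

Start by co-staining your stage 4 samples for PDX1, NKX6.1 and CDX2, with definitive endoderm as the negative control. Divide the triple-positive count by the whole PDX1+/NKX6.1+ count. Overall CDX2 would mislead you, as good cultures can have it in their NKX6.1-negative cells.

If much of the progenitor gate is CDX2+, run your recipe with and without 50 ng/mL Noggin across stages 2–4. Look for CDX2 to fall while PDX1/NKX6.1 holds. Induce both arms identically, check NEUROD1 and NKX2.2 around day three, and decide on C-peptide+/NKX6.1+ yield.

That final readout is essential, because a stage 2 pulse of LDN193189 can clean up the stain without Noggin's endocrine benefit. Support for the rescue is still narrow, so verify it in your H1 cells.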